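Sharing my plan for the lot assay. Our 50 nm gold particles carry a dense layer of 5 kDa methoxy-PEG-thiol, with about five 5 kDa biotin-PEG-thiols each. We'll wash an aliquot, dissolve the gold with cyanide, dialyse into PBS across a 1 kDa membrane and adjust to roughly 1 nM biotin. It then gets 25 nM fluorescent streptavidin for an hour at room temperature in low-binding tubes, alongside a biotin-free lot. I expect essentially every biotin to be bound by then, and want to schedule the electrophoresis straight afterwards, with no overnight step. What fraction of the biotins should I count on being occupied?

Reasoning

What could keep streptavidin from these biotins? My first thought is the PEG layer. On an intact particle, a biotin on a chain no longer than its neighbours can be partly buried and bind slowly. But here the gold is dissolved first. The chains disperse, so no brush remains to hide it.

Could the released PEG still interfere? A 50 nm particle has nearly 8,000 square nanometres of surface, so I estimate about ten thousand chains. With five biotins per particle, 1 nM biotin brings along roughly 2 µM PEG. That is about 0.01 mg/mL, far too dilute for crowding. Some thiols will pair into disulfides, but the biotin still sits at the end of a flexible, soluble chain.

Does the biotin survive the preparation? I expect so. Ordinary cyanide etching should leave its binding rings intact. A 1 kDa membrane should retain 5 kDa PEG while letting cyanide and its gold complex escape. Any modest loss would lower the amount recovered without lowering the fraction bound.

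Is there enough streptavidin? At 25 nM tetramer, there are up to a hundred sites per biotin. Even if labelling has spoiled half, the excess is large. The dissociation constant lies far below these concentrations, and the tubes limit adsorption.

Is an hour enough? I will allow for the PEG tail and take a cautious association rate of one million per molar per second. That gives a half time of about 30 seconds. Even a rate ten times slower gives more than twelve half times in an hour. Dissociation is slow enough that little should come off during an ordinary cool, native run.

I would count on essentially full occupancy, about 99% or more of the recovered, intact biotins, and I am confident in that expectation. Run the electrophoresis straight after the hour, with no overnight step.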